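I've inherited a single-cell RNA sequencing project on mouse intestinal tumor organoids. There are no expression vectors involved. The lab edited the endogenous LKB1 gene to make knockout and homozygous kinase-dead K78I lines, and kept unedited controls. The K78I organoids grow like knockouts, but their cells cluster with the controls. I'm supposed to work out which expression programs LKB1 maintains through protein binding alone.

Before labeling any clusters, I need to think about the enzyme. Putting K78I at the native locus doesn't remove its residual activity, reportedly around 10%. This allele can look null for tumor growth while restoring both transcription and anti-PD-1 response, so knockout-like growth gives me no assurance that it's dead. My clusters could reflect genes that need only a trickle of signaling.

I'll request a D194A knock-in as the inactive comparison and check its abundance, localization and partner binding. I can't assume the 10% estimate holds in organoids, so I also want phospho-SIK blots, with control lysate diluted into knockout lysate to show detection below that level.

Then I'll pool counts by cell type within each independent clone. For genes that clearly differ between control and knockout, I'll compute (mutant − knockout)/(control − knockout) on log expression. Programs retained only by K78I go down as needing little activity. Those retained by D194A too become scaffolding candidates. Until that line exists, my slides will call K78I hypomorphic and leave scaffolding unresolved.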